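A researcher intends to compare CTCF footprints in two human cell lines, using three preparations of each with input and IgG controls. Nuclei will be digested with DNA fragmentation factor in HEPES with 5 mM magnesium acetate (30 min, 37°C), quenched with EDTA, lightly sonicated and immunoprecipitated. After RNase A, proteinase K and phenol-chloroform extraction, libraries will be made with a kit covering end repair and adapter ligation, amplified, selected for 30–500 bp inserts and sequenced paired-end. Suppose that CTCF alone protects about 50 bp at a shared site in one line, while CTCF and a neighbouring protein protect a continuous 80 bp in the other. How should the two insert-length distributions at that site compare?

I start with what an insert length measures, which is the distance between two cuts on a fragment recovered with CTCF. DFF cuts exposed double-stranded DNA and leaves mostly blunt ends, so end repair should barely change that distance. It doesn't trim right up to a protein, so I expect inserts somewhat longer than the protected stretch, with some spread in both lines.

Could the preparation hide the difference? Phenol-chloroform retains both sizes, and both fall within the 30–500 bp selection. Bead clean-ups can favour longer molecules, but after ligation and amplification these are roughly 170 and 200 bp. Bias could alter peak heights, yet it would have to remove nearly all the shorter class to disguise its position. I also wonder about EDTA taking zinc from CTCF during a native immunoprecipitation. That would reduce recovery in both lines, visible as weak enrichment over IgG, but it would not change lengths already fixed by digestion.

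What else could produce longer fragments? Lighter digestion in one line could, but it would broaden fragments at other CTCF sites too. An adjacent nucleosome would give fragments of roughly 200 bp, well away from 80. If no neighbouring protein were present, I would expect both lines to show the same short peak with similar endpoints.

I therefore expect the CTCF-only line to peak at or a little above 50 bp and the other at or a little above 80 bp, a shift of about 30 bp. The longer fragments should share one boundary with the short ones and extend on the neighbour's side. Partial occupancy would give both peaks in the second line. The shift would show additional continuous protection, although length alone would not identify the protein responsible.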